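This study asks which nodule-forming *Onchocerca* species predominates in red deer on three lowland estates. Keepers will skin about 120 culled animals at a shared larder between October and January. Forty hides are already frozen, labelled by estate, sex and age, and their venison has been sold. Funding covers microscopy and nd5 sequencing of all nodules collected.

Species composition will be estimated only from deer, chosen regardless of visible nodules, whose inner hide and matching untrimmed carcass are both searched. Carcass inspection will cover the fascia from shoulder blades to sacrum, plus the thighs. Skinning takes *O. jakutensis* away with the hide but tends to leave *O. flexuosa* on the back muscles, so hides alone would favour the former. Identified species will be tabulated by surface. The forty frozen hides will contribute to *O. jakutensis* prevalence only, and will not count as negatives for *O. flexuosa*.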